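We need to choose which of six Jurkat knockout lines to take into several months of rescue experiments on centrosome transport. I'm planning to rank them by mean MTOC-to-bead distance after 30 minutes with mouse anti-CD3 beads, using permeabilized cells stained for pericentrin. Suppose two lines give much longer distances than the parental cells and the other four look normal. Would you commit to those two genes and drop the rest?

I wouldn't choose genes from that ranking. Jurkat cells can engulf anti-CD3 beads, so short distances may come from internal beads. A knockout that reduces uptake could look defective in transport, while uptake could hide a real defect in another. The size of this bias isn't established, and your distances can't reveal it.

Rank all six against the parental line on a flat surface. Coat chambered glass with anti-mouse IgG (25 µg/ml, one hour, 37°C). Load 1 × 10^5 cells with UCHT1 anti-CD3 (1 µg/ml, 20 minutes on ice), plate for 15 minutes at 37°C, and fix with warm 4% paraformaldehyde for 20 minutes.

Stain pericentrin and score every cell in random z-stacks, reaching 70 or more per line. Count those whose MTOC is centered and at the glass in xz and yz, using a non-activating adhesive surface for any cutoff. Since knockouts may spread differently, consider MTOC height relative to cell height too.

Keep all six candidates until then, and start rescues with those that reproducibly polarize poorly on glass.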